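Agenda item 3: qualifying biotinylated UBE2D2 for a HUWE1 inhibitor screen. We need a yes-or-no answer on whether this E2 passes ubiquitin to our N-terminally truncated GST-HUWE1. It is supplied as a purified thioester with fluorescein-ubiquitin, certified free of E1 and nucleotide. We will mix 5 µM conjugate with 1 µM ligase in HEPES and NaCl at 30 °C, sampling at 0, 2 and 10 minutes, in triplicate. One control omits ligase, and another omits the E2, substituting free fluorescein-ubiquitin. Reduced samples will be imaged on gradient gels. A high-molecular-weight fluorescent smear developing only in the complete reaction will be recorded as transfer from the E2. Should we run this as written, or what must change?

A discharge assay works when the loaded E2 is the only source of activated ubiquitin, the ligase has a working catalytic domain, and there are lysines to receive the product. We have the first by certification, since without E1 or nucleotide nothing can recharge. HUWE1 carries its HECT domain at the C terminus, so an N-terminal truncation should preserve both the catalytic cysteine and the essential tail. The ligase and its GST tag supply plenty of lysines, so we need no separate substrate.

We might worry about reducing the samples, because that strips ubiquitin from the catalytic cysteines of both enzymes. But we are scoring isopeptide-linked products, which survive, and losing the thioesters makes the gel easier to read. Each E2 delivers only once, yet five conjugates per ligase is enough to give fluorescent products at and above the fusion protein. UBE2D2 generally feeds HECT domains readily, so two and ten minutes at 30 °C should catch accumulation, and finishing early would not spoil a yes-or-no call.

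Could we get that smear without transfer? Hydrolysis releases free ubiquitin, which runs near the bottom. E2 self-modification or aggregated conjugate would show up without ligase, while fluorescent ubiquitin sticking to HUWE1 would show up in the control lacking E2. The zero sample covers anything already present. Biotin or fluorescein might hinder the reaction, but these labelled reagents are what we are qualifying, so that belongs in the test. Nor do we need a catalytic cysteine mutant, since we are not trying to establish the mechanism of a HECT ligase.

We should run it as written. We can be confident that a high-molecular-weight fluorescent smear developing only in the complete reaction means this biotinylated UBE2D2 passes ubiquitin to our GST-HUWE1.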